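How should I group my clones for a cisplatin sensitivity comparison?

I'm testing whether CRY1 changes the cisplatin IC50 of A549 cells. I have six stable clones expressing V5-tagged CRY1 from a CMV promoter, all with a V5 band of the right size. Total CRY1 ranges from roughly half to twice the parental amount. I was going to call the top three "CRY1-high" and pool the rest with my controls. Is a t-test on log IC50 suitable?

Best answer: Fix the groups first, because you could be putting active clones among your controls. CRY1 turns down endogenous CRY1 and the PER proteins that protect it. Even your lowest clone might repress its targets strongly, so total protein should play no part in eligibility.

Grow all six in the same format as parental and empty-vector cells, and run DBP qPCR. Use 2^(−ΔΔCt), avoiding GAPDH and other glycolytic references, which CRY can repress. Accept clones whose DBP repeatedly falls beyond the spread of control replicates. Back this up by blotting for less native CRY1, less PER1 and PER2, and more BMAL1. The evidence for protein dropping below parental is thin, so check your low clones for silencing with total CRY1 qPCR, and see whether V5 could obstruct the CRY1 epitope.

Label the passing clones "increased CRY1 activity" and drop the nonresponders, all before looking at cisplatin results. You can then compare log IC50 with that of independent empty-vector clones, using one mean per clone in your t-test.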